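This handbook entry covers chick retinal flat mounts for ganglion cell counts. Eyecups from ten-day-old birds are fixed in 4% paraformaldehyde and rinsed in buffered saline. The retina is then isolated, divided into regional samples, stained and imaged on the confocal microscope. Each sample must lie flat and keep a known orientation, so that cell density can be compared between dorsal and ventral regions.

Living chick retina needs rounded outlines for recording, because corners tend to provoke spreading depression, a wave of depolarisation that suppresses light responses. These samples are fixed before they are shaped. Fixed cells cannot carry such a wave, so use ordinary straight cuts.

1. Sketch the retina and mark each sampling site relative to the pecten, because cell density varies with position.
2. Cut squares of a convenient size with sharp scissors. Straight edges are easy to reproduce and to align with imaging fields.
3. Notch the dorsal edge off centre. An asymmetric mark shows both the orientation and whether the sample has flipped during washing.
4. Stain all regions under the same conditions, so that labelling differences do not pass for density differences.
5. Add relief slits wherever the tissue buckles, and mount it with the ganglion cells facing the coverslip. Flat tissue keeps the layer in focus.
6. Count away from cut edges and creases, which distort cell spacing locally, and divide each count by the area of its field.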